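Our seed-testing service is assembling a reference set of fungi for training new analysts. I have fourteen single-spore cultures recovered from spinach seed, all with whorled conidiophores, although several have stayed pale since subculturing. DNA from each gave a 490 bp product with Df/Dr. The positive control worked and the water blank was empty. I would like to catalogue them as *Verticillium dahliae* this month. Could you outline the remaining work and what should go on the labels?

Labelling these now could put *Gibellulopsis nigrescens* into your reference set under the wrong name. It resembles *V. dahliae*, shares hosts with it and can readily give the same 490 bp product. Df/Dr can also amplify *V. isaacii* and *V. longisporum* A1/D1. Neither of your controls tests specificity, so the names need to rest on sequences.

1. Amplify and sequence ITS with the universal primers ITS1/ITS4 from all fourteen cultures, including the most convincing ones. This matters most. Repeat poor reads and repurify any mixed culture. Use culture DNA, since seed extracts need different methods.
2. Align the reads with authenticated references for all ten *Verticillium* species and *G. nigrescens*. Trim to equal length and build a bootstrapped tree rooted on *Gibellulopsis*. Expect minor variation within species. Avoid copying the top database hit, because genuine *V. dahliae* often matches records labelled *V. longisporum*.
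3. Run A1f/A1r with a *V. longisporum* positive control. That hybrid gives a 310 bp band, while *V. dahliae* gives none. You need this test because the A1/D3 lineage carries *V. dahliae*-type ITS.
4. Look again for resting structures. *V. dahliae* makes microsclerotia, whereas *G. nigrescens* makes only chlamydospores. These can be lost in culture, so their absence proves nothing.
5. Sequence actin or elongation factor 1-alpha wherever placement is ambiguous.
6. Label a culture *V. dahliae* when it groups with that species' references and is A1-negative with a working control. A clean sequence overrules the Df/Dr result. Label anything unsequenced "presumptive *V. dahliae*; *G. nigrescens* not excluded".

Evidence on how often the primers cross-react is thin, and the cause is unknown. If you keep Df/Dr as a screen, run known *G. nigrescens* DNA to see what happens under your conditions.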